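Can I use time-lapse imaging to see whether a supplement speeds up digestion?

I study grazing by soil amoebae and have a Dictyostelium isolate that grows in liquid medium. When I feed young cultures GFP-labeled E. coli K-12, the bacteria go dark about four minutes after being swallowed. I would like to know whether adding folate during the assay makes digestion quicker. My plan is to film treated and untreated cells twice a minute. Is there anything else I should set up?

Set up a slower untreated baseline first. Four minutes is only eight frames, so even a useful boost might shift the endpoint by a frame or two, about as much as your scoring uncertainty.

Harvest density is worth trying. With Klebsiella as prey, growing Dictyostelium to 2–5 × 10⁶ cells/mL can stretch the fluorescence half-life to around 17 minutes without obviously harming ingestion. The mechanism is unknown, and it may not carry over to your isolate or to E. coli.

To find out, film untreated cells grown to 0.7, 2, 3.5 and 5 × 10⁶/mL. Before testing folate, settle on the lowest density that yields a 15–20 minute median with normal crawling and feeding. If none slows them, a negative folate result will remain inconclusive.

On each day, split one culture into treated and vehicle portions so that their densities match. Collect z-stacks to distinguish digestion from defocus, and confirm that folate leaves uptake similar. Calculate 100 × vehicle area / folate area from Kaplan–Meier curves over 0–75 minutes, using days as replicates. Values above 100 indicate quicker digestion at that density.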